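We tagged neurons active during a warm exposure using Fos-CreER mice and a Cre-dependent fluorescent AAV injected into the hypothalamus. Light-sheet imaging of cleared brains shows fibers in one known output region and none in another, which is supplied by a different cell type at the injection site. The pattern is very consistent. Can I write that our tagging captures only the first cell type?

Not yet. Your AAV may enter or express poorly in the second cell type, hiding it in every mouse even when CreER is active there. Test the same vector and imaging with a Cre driver known to capture that type. If its axons stay dark, your empty target is uninformative. Then repeat the warm exposure with a different reporter, such as a broadly expressed knock-in, keeping driver, drug dose and timing fixed. Accept additional projections traceable to labeled source cells. Meanwhile, report what this vector detected and say that other types may also have been captured.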